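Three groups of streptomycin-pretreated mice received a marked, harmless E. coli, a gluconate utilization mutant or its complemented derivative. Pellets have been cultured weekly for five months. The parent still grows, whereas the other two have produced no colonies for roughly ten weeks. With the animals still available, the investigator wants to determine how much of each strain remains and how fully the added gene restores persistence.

Begin with how a colony arises. A resident cell must enter feces, be present in the sampled pellet and reach the plate. Thus, expected colonies = fecal CFU/g × sample mass × plated volume ÷ (suspension volume × dilution factor).

Rearranging gives CFU/g = colonies × dilution factor × suspension volume ÷ (plated volume × sample mass). One colony defines the detection limit.

Intestinal density appears nowhere in this equation. Inferring it requires a dependable relationship between residence and shedding, which localized reservoirs or intermittent release might break. The mechanism is unsettled and the evidence limited, but contents can hold ten to a hundred times the fecal limit despite months of negatives.

It follows that the formula must be applied to the contents themselves. At a shared endpoint, collect final feces and separate proximal small intestine, ileum, cecum and colon contents from every mouse. Weigh, homogenize, dilute and plate them selectively, confirming colonies from fecal-negative animals. Compare loads and positive fractions within segments. Judge internal rescue from these comparisons, because a complement absent from pellets can still resemble its parent there.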